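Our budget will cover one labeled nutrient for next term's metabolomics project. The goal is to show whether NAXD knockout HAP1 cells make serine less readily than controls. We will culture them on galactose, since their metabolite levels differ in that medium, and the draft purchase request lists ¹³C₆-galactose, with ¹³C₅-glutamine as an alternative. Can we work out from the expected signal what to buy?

Order [U-¹³C₆]glucose, and give it to the galactose-grown cultures for just 10 or 30 minutes.

The reason follows from how serine acquires label. Let p be the average fully labeled fraction of 3-phosphoglycerate during exposure, and let r be the share of the serine pool newly made from it. Serine's fully labeled fraction is then roughly s = p × r. When p is similar in two lines, their difference is

Δs ≈ p × Δr.

You therefore want p to be both large and matched. A day of glutamine detects the block, but its small p shrinks the difference. Practical experience also suggests that cells grow slowly on labeled galactose. The glucose pulse gives a large, similar p in these two lines and reveals the block, even though continuous glucose culture conceals it.

Obtain each fraction as corrected M+3 divided by the sum of M+0 through M+3, removing natural abundance first. Change the purchase request to glucose, and buy enough for a dose pilot as well as the main experiment.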